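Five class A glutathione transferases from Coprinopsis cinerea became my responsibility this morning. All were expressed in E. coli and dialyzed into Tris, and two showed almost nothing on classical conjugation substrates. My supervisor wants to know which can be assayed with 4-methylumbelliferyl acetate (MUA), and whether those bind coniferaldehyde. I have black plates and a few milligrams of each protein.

My instinct is to put glutathione (GSH) in every test well, but that could cost me usable enzymes. This class can cleave MUA slowly without it, and GSH pushes some isoforms up and others below detection. Even the two poor conjugators deserve a try.

1. I will set up 200 µL reactions containing 2 µM enzyme and 200 µM MUA in 30 mM Tris-HCl, pH 8.0. With only a handful of turnovers per hour, nanomolar protein could show nothing.

2. Every isoform gets wells with no GSH and with 5 mM. Both sets get enzyme-free blanks, as GSH alone releases product.

3. I will read each minute for an hour at 355 nm excitation and 460 nm emission. An initial slope clearly above its own blank in either set means active. This is the decision that matters most.

4. I will run a mock purification to look for E. coli esterase and verify that product outnumbers enzyme. Wherever GSH erases activity, I will titrate it to separate suppression from a raised background.

5. I will fit kcat and Km over 10–800 µM MUA in both conditions, because GSH can raise both and seem to do nothing at one concentration.

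6. Leaving GSH out, I will vary MUA (S) up to 500 µM and coniferaldehyde (I) up to 10 mM, if soluble. I will compare the competitive fit, v = Vmax·S/[Km(1 + I/Ki) + S], with the noncompetitive fit, v = Vmax·S/[(1 + I/Ki)(Km + S)]. Product standards containing ligand will reveal optical interference.

7. Suppressed isoforms look promising, since MUA probably overlaps their GSH site, though only kinetics supports that. Where GSH does not compete, I will try displacing 8-anilino-1-naphthalenesulfonate (3 µM protein, excitation 385 nm, emission 475 nm), first confirming that GSH displaces the dye. Some proteins may suit neither probe.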